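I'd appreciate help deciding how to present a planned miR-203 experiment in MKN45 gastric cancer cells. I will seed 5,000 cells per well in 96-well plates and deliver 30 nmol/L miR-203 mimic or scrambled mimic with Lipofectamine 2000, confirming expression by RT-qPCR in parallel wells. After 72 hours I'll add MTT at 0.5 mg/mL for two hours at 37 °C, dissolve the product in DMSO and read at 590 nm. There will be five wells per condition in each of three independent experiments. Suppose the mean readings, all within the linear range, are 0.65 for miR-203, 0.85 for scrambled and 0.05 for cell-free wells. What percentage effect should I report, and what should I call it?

Subtract the cell-free background first, which leaves 0.60 for miR-203 and 0.80 for scrambled. The ratio is 0.60/0.80, or 75% of control.

Lipofectamine and synthetic RNA can slow growth regardless of sequence, but your scrambled wells receive the same reagent and the same 30 nmol/L of oligonucleotide for the same time. That burden is present in both groups, so it does not explain the difference between them.

MTT measures the total dye-reducing activity in a well, which depends on both the number of living cells and their metabolism. It is commonly reported as relative viability, and it does not separate slower division from increased death. For the figure, average the five wells within each experiment, normalize to that experiment's scrambled control, and show the three independent values with their mean and standard deviation. Use n = 3 for statistics.

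Report that the miR-203 mimic reduced relative cell viability, measured as MTT metabolic activity, by 25% compared with the scrambled mimic at 72 hours.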